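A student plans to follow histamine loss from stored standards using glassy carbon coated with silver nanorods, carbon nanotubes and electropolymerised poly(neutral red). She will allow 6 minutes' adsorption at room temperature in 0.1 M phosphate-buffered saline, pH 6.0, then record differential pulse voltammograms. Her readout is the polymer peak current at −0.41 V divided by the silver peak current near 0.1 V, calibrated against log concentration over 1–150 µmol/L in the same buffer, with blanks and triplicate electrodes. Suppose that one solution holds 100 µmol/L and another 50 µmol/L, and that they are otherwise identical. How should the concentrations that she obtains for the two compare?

The comparison depends on whether the peak ratio is the same function of concentration in the stored solutions as in the calibrants. Both contain histamine in the same buffer, receive the same adsorption time and lie within the calibrated range.

Histamine can coordinate silver, so the silver peak may not be a perfectly constant reference. At pH 6.0, however, its amine and much of its imidazole are protonated, and the saline supplies roughly a thousand times more chloride than there is histamine. Chloride should therefore dominate the silver reaction. More importantly, any reproducible effect of histamine on that peak is already included in the calibration. It would spoil the comparison only if it flattened or reversed the ratio's response between 50 and 100 µmol/L, which is unlikely and would be visible in the standards.

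The logarithmic response limits precision. A twofold difference is 0.30 log units, or about 14% of the 2.18 log units covered by the calibration. An error equal to 1% of the full signal span becomes roughly a 5% error in concentration. That could obscure a loss of a few percent during storage, but scatter would have to be several times larger to hide a halving.

She should obtain about 100 and 50 µmol/L, a ratio of about two to one. The raw peak ratios will not differ twofold, but will be separated by 0.30 times the calibration slope per decade. Converting them through a curve made with fresh standards recovers the twofold difference in concentration.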